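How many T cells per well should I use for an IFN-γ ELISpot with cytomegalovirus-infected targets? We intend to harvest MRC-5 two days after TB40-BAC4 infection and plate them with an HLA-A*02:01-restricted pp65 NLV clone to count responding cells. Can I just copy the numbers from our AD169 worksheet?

First establish that you get spots. In supernatant assays, AD169-reactive NLV clones can yield only background IFN-γ on 48-hour TB40-BAC4 targets, and ELISpot may share that risk. Experience differs across labs, and engineered effectors in continuous co-culture do detect TB40.

Titrate your clone on one plate against uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected MRC-5. At equal virus dose, compare T cells added at infection with T cells added two days later. Take your cell number from a condition where TB40-BAC4 produces countable spots above background.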